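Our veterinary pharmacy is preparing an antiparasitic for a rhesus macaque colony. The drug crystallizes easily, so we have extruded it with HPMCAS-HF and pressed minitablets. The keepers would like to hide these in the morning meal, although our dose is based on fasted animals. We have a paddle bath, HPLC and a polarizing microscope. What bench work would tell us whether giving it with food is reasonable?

Most people would start with standard FeSSIF-V2 and approve mealtime dosing if release looked good. However, that medium sits at pH 5.8, and your polymer may almost stop dissolving just below it. Fed cynomolgus macaques reportedly reach intestinal values near 5, so cover that possibility in their rhesus relatives.

1. Set portions of the medium to pH 5.0, 5.5, 5.8 and 6.0, changing nothing else. This step matters most.
2. Determine how much crystalline drug dissolves in each, then add enough minitablets to supply at least twice that amount.
3. Sample triplicate vessels over five hours at 75 rpm. Include crystalline drug as a control and FaSSIF as the fasted comparison.
4. Look for crystals in whatever remains, including after a separate run with gastric pretreatment.

If the minitablets do no better than crystalline solubility at 5.0–5.5 and contain crystals, a meal could make treatment weaker and much slower. Higher pH farther along the gut may not restore the advantage.

The evidence is slim even for cynomolgus animals, so compare fed and fasted rhesus blood levels over 48 hours before changing the routine.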